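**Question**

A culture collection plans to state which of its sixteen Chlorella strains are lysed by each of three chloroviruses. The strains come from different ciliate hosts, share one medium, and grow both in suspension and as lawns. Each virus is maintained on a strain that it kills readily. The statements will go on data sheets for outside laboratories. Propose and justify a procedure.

**Model answer**

A data sheet makes a general claim, to be used by people whose methods will differ from the collection's. Susceptibility, however, is always observed through some particular assay. If assays disagree about borderline cases, choosing just one silently decides how those cases are classified, and checking it against an obvious positive will not expose this.

The maintenance strains are the obvious positives here, and the rest may include borderline hosts. In another green alga, Ostreococcus, lysis sometimes appears in soft agarose but not in liquid, and much less often in liquid only. As the cause is unknown, neither the effect nor its direction can be assumed for Chlorella. There is still reason to suspect that either assay alone could list a host as insusceptible.

All forty-eight combinations should therefore be tested in both formats. Divide one exponential culture of each strain between lawns and flasks, keeping lysate, light and temperature the same. Spot lawns in duplicate. Follow flasks against uninfected controls for about two weeks, examining the full curve. Repeat any disagreement with serial dilutions, because concentrated lysate might clear a spot without multiplying, whereas isolated plaques indicate propagation. Each sheet should give lawn and liquid results separately, with double negatives described as showing no detected lysis.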